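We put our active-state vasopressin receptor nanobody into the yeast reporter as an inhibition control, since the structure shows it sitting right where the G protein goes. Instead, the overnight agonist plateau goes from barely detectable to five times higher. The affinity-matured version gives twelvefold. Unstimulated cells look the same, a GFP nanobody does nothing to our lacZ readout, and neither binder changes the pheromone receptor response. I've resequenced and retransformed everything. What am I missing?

Your nanobody is probably stabilizing a receptor that yeast handles poorly. Binding is reversible, so extra functional receptor can outweigh G protein competition overnight, which also fits the stronger binder helping more.

1. Compare surface ligand binding and receptor-GFP localization with and without nanobody. More surface receptor before agonist indicates rescued folding or trafficking.
2. Repeat after agonist. A difference appearing only then suggests protection of activated receptor from turnover, quite plausible for an active-state binder.
3. If levels match, run a time course for prolonged signaling.

To expose inhibition, induce the nanobody strongly and briefly, then read lacZ two to three hours after agonist, though your weak starting signal may limit this. Meanwhile, use an antagonist as your inhibition control, and keep the nanobody as a positive control for binding.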